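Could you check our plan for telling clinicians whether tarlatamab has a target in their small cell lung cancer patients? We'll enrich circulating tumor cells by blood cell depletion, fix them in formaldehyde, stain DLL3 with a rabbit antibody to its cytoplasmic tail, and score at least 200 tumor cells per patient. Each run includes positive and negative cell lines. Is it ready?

Your minimum of 200 cells guards against sampling error, though many blood draws will yield far fewer, so decide how you'll report those.

My concern is that one small feature stands for a whole molecule. Any variant lacking that feature gets counted as nothing. Botanists meet this with phloroglucinol, which detects mainly one component of lignin: anthers can barely stain yet keep their lignin fluorescence, probably because the composition has changed.

Your antibody reads the inside end of DLL3, while tarlatamab binds outside. Altered splicing can apparently change the tail and spare the drug's site, so a potential responder could look negative in every cell. The evidence is thin, and low scores remain unfavorable on average, but your cell lines can't warn you about a patient's splicing.

Before starting, reserve a second pretreatment aliquot and some RNA. When plentiful cells are negative, report "cytoplasmic epitope not detected; tarlatamab binding undetermined". Then stain the extracellular domain, ideally without permeabilizing, and sequence the transcript's tail region beside a positive control. Surface staining with altered splicing would support a false negative. Nobody should be refused treatment on the tail stain alone.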